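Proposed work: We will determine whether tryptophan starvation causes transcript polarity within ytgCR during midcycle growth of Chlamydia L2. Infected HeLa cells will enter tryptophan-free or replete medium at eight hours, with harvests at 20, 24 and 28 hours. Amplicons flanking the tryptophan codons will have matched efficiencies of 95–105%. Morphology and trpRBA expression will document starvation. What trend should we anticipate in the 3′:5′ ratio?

Colleague's comments: Most readers will ask about unequal amplification, but your matched efficiencies answer that. My concern is that the stress is judged sufficient by outcomes other than the one being tested. Processes differ in how much provocation they need, and one that needs more can seem altogether missing. Fly biologists meet a related problem with a Notch reporter that displays strongly signalling gut cells while making weakly signalling stem cells look inactive.

Here the starvation markers will supply the convincing display, while I expect the ratio to track the replete control. You would then conclude, wrongly, that starvation cannot polarize this gene.

Medium withdrawal can induce trpRBA about 100-fold and drive persistence without the ytgCR polarity seen under indolmycin or interferon-gamma. Repression probably lifts with a modest shortage, whereas polarity needs severe loss of charged tRNA. The evidence is limited, but those markers plainly cannot underwrite a negative.

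Please add 120 µM indolmycin in tryptophan-free medium from 8 to 28 hours, with vehicle in the existing withdrawal arm, and confirm with interferon-gamma titrated for your cells. Include ytgD:ytgA as a positive control for polarity. Because ytgD is normally at least fivefold lower already, require a further decline relative to replete cultures.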